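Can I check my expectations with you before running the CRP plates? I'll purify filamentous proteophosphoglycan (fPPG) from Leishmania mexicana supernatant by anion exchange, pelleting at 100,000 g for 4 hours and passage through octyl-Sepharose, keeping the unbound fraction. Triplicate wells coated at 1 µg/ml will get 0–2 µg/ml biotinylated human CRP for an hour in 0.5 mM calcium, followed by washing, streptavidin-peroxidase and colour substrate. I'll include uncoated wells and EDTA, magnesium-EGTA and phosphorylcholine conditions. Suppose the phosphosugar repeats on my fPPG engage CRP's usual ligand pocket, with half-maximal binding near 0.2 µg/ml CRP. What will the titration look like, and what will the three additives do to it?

You should get a saturating titration, and all three additives should bring it down close to the uncoated-well background.

With half-maximal binding at 0.2 µg/ml, or roughly 2 nM pentamer, a simple binding curve gives about 20% of maximum at 0.05 µg/ml, 70% at 0.5, 83% at 1 and 90% at 2. That will look hyperbolic on a linear axis and sigmoidal on a logarithmic one, though multivalent binding may alter the steepness a little.

CRP's pocket uses two calcium ions to hold the ligand's phosphate, so EDTA in excess of your calcium should abolish binding. Magnesium-EGTA should do the same, because EGTA preferentially removes calcium and magnesium cannot substitute. Phosphorylcholine competes for the pocket with calcium still present. Low concentrations will shift the curve rightwards, and a millimolar excess should nearly flatten it over your range.

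I did wonder about lipophosphoglycan carrying over, since its CRP binding would respond to the additives in the same way. But it would have to accompany the filaments through anion exchange and pelleting, then escape octyl-Sepharose, which retains it by its lipid anchor. Any chains that had lost that anchor would be too small to pellet efficiently and would coat plastic poorly. Whatever trace remains in a 1 µg/ml coating solution is unlikely to rival the abundant repeats on fPPG itself.

I'd read that pattern as calcium-dependent binding of fPPG at CRP's phosphorylcholine site.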